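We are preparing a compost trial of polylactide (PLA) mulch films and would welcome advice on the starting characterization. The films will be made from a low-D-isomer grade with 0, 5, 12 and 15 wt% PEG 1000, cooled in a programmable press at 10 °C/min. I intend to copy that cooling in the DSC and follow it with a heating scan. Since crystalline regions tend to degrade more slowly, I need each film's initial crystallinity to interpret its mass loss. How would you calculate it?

The main job is to choose the right enthalpy for each film. At 15 wt% PEG, your PLA crystallizes as α on cooling, even though the peak lies below 100 °C and an exotherm precedes melting. Those signs correctly indicate α′ in neat PLA. Applied to this blend, they inflate crystallinity by roughly 30% in relative terms, which would distort your comparison of the films.

1. Make provisional assignments for each scan. At 12 and 15 wt%, provided there is no cold-crystallization peak, take α for cooling and α′ for reheating gains. At 0 and 5 wt%, with distinct cold crystallization, take α′ for both. Diffraction backs this scheme only for the two ends of your series.

2. Run the cooling program on all four compositions, remove the specimens without reheating and collect room-temperature X-ray patterns.

3. Prepare references by crystallizing neat PLA at about 85 °C (α′) and 140 °C (α). Compare the (110)/(200) and (203) positions, and let the match overrule your provisional choice.

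4. Extrapolate the melt baseline and integrate the cooling signal from the melt to a temperature T (°C) at which crystallization has finished. Divide by the PLA weight fraction to get Q in joules per gram of PLA.

5. Calculate X = Q/Δh with the matching expression, in J/g:

Δhα = 45.7 + 0.74T − 0.0011T²

Δhα′ = 20.9 + 0.74T − 0.0011T²

If a pattern is mixed or too weak to read, carry both results forward as lower and upper bounds.

6. If you also want reheating curves for films that cool to α, hold their α fraction fixed. Count heat beyond its share as α′, stopping at the exotherm. This is a usable approximation whose accuracy has not been established.

The films will enter the compost without that reheating, so use the cooling values from step 5 as the starting crystallinities in your mass-loss analysis.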